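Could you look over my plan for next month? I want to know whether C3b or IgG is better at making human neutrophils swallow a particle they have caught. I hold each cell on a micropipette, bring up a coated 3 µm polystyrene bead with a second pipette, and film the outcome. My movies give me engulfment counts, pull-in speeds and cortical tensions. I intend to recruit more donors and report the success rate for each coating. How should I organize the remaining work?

Spend the new donors on freely mixed samples. Pipette delivery can make C3b look as effective as IgG, although in suspension many bound C3b beads stay outside while most IgG beads enter. More movies cannot fix that. Forced contact is a plausible but unproven cause, so keep your recordings for mechanics.

Attach an Atto647 oligonucleotide covalently to the beads, then coat them at matched densities below the uptake plateau, leaving some unopsonized. Shake about ten beads per cell in serum-free medium at 37°C for 10–25 minutes. Chill and split each sample. Give one half buffer and the other 1 µM complementary oligonucleotide carrying BlackBerry Quencher, which darkens external beads. Fix after ten minutes on ice.

By flow cytometry, measure the background-subtracted mean fluorescence of all neutrophils with quencher (Q) and without (U). The same ratio for free beads gives r, which should be near zero. Rank coatings within each donor by the internalized fraction, (Q/U − r)/(1 − r). Avoid percent-positive scores, because one ingested bead keeps a cell positive, and confirm bead location by confocal microscopy.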